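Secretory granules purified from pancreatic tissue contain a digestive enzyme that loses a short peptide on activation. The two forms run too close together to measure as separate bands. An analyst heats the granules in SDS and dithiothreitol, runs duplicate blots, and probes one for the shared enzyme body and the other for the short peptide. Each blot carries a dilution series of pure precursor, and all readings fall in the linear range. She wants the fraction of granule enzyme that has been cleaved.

Let P be precursor and C be cleaved enzyme, in moles. The calibrated total signal gives T = P + C. The peptide signal gives S = aP, where a is epitope accessibility relative to the standard. Hence T − S = C + (1 − a)P.

In fixed cells, folding or bound partners can push a below one, so precursor gets counted as cleaved and a cleavage-free control is needed. Here, heating in SDS and dithiothreitol exposes the epitope, making a effectively one. The extra term vanishes, and she can subtract as usual: the cleaved fraction is (T − S) / T.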